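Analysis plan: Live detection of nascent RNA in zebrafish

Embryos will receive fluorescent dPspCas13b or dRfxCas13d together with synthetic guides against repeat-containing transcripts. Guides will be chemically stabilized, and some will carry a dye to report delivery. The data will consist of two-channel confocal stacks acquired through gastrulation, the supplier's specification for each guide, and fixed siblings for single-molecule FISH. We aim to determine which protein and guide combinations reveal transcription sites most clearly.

Before comparing proteins, we will verify that each guide is modified only at its free spacer terminus, which is 5′ for PspCas13b and 3′ for RfxCas13d. Guides with altered direct repeats will be remade. Uniform end-labeling would confound the comparison, because a dye on the repeat can suppress labeling, whereas spacer-end chemistry enhances it.

The endpoint will be signal-to-noise of FISH-validated nuclear puncta in the protein channel, relative to unmodified and non-targeting controls. Dye brightness will indicate delivery only. Since evidence of repeat-end interference is narrow, leaving that end native is precautionary for other chemistries.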